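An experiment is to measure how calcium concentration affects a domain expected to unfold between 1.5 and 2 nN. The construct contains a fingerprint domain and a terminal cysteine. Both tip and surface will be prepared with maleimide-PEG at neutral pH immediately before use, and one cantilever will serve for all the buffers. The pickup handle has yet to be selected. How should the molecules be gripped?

Calibration differences could obscure the calcium effect, but using one cantilever throughout avoids them.

It is tempting to choose a grip by its own strength alone. A grip, however, also sets the loading history of everything in line with it. If some of those elements are strengthened by stress, a detachable grip can build a stronger assembly over time than a permanent one offers at the outset.

Maleimide-thiol adducts appear to be such elements, since force encourages their rings to hydrolyze into a more resistant form. Covalent pickup probably breaks them before much of this can occur. The hardest unfolding events would be lost preferentially, and stabilization by calcium would be underestimated.

Choose a strong reversible pair such as Fgβ/SdrG. On these anchors it can reach about 2 nN, and a covalent handle should be expected to reach less. Record detachment forces in every buffer, and where the domain stays folded, report only the force that it was seen to withstand.

Should covalent pickup become necessary, list every link and address both maleimide adducts, either by replacing them or by mildly alkaline hydrolysis after conjugation. These options need validation: a pilot should show higher detachment forces, with the domain still intact, before the calcium series begins.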